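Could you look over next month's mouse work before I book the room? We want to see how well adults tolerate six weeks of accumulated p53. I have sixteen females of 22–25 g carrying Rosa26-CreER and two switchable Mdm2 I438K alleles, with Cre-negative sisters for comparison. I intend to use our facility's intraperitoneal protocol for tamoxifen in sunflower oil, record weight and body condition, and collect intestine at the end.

Change the injection site first. Intraperitoneal induction gives these mutants diarrhea, intestinal damage and weight loss requiring euthanasia. Their sisters, having no switched allele, would stay well and make the genotype look solely responsible. Subcutaneous delivery spares the gut while still giving efficient recombination and p53 accumulation.

Should a related line ever sicken after abdominal injections, try both routes in mutant littermates before declaring it lethal.

For next month, book four consecutive days and give every female tamoxifen subcutaneously, at 3 mg, 2 mg, 2 mg and 2 mg in that order.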